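In a single session of speeded color search with 10-cent stakes and negative feedback for misses, people answer most trials correctly even for a color whose correct responses usually lose money and whose misses cost nothing. Responding slips late in training, but averages about two-thirds correct, close to an unpaid neutral color. Charging more for misses to keep people searching is therefore unnecessary here, and it rewards the attention you meant to punish.

As a later distractor, this loss color slows search no more than the trained neutral color, while a gain color captures attention, adding roughly 15 to 20 ms. The difference comes from the payoffs and survives matching correct responses. Possibly, money losses produce capture only when attending reduces them. Alternatively, the loss is only weakly learned.

One workable recipe uses a $10 starting balance, about 600 trials, an 800 ms deadline and three counterbalanced colors, without disclosing the payoff rules.

1. For correct responses, the loss color pays −10 cents 80% of the time and +10 cents otherwise. Reverse this for gain, and pay nothing for neutral.
2. Pay nothing for misses, but beep after errors and show "Too Slow" after timeouts. Whether responding survives silent misses isn't established.
3. Always present the color with the fewest correct responses, breaking ties randomly. This matches counts to within one, but leaves accuracy unequal and takes roughly 20% more loss than gain trials.

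Then test the colors as distractors in an unrewarded shape search. Use the trained neutral color as your baseline, because an untrained baseline can make merely having been a target look like loss capture.

Pilot the full training first, especially with larger or certain losses, disclosed rules, longer deadlines or longer training, where continued responding isn't established. Plot accuracy and timeouts by color, block and person. Afterward, ask which color lost money and whether people deliberately skipped it.

Run the same pilot for shapes, locations or gaze responses, and confirm that the expected payoff for responding to the loss target is below that for missing it. Charging more for misses remains right when you are studying avoidance. Paying for correct responses suits comparisons of high and low rewards.

If responding collapses in the pilot, first try smaller stakes or shorter training. You could also make losses independent of response, but they then no longer punish attending. If neither behavior nor answers show that the loss was learned, strengthen training before interpreting absent capture. If either shows learning and people still respond, proceed with matched counts.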